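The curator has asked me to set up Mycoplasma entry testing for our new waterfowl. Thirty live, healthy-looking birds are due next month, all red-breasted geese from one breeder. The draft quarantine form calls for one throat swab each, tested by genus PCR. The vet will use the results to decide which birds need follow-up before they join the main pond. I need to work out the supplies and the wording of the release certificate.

An entry result arises when a swab picks up DNA from one body site and the PCR amplifies it. A negative therefore describes that site, yet our certificate would be read as describing the bird.

That matters in geese. In apparently healthy white-fronted and taiga bean geese swabbed after hunting, the throat misses nearly all the carriers found at the cloaca, probably because the organisms live mainly in the cloaca and reproductive tract. If our arrivals are similar, the draft form would clear carrier after carrier. But ours are alive, captive and of another species, so I can't take the cloaca alone on trust either.

I'll swab both sites in the first 20, keep the tubes separate, and run the genus 16S rRNA PCR with controls. Then I'll count cloaca-only and throat-only positives. If the cloaca finds carriers and the throat adds few or none, the last ten get cloacal swabs alone. Any other outcome, including no positives, means both swabs for all.

The certificate will say "detected" or "not detected" and name the sites. I'm ordering enough swabs for two per bird.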